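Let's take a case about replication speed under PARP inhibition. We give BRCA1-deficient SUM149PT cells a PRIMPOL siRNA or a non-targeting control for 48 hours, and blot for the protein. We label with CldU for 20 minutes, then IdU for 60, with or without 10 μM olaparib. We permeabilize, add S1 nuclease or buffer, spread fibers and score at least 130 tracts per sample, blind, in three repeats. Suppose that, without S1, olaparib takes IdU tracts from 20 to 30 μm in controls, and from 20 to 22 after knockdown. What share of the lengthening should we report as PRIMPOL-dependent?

I start with the increments: olaparib adds 10 μm in controls and 2 μm after knockdown, so 8 of the 10 μm disappear. The samples without S1 are the right ones to compare, because tracts spanning repriming gaps remain uncut.

Could the siRNA be shortening tracts by silencing something else? A general effect on fork speed or cell health should also shorten tracts without olaparib, yet both baselines are 20 μm. To overturn the reading, an unintended target would have to remove much of the olaparib response while sparing normal progression. That is possible, but much less likely than loss of PRIMPOL, whose repriming activity readily explains the pattern. Rescue with siRNA-resistant PRIMPOL would confirm the attribution.

I also wonder about residual protein. If the blot shows incomplete depletion, some of the remaining 2 μm could still need PRIMPOL, so I wouldn't call that remainder proof of a separate mechanism.

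Provided the blot confirms good knockdown, I would report that about 80% of the olaparib-induced lengthening is PRIMPOL-dependent under these conditions, calculated as (10 − 2)/10. The S1 arm will separately show whether those longer tracts contain the gaps expected from repriming.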